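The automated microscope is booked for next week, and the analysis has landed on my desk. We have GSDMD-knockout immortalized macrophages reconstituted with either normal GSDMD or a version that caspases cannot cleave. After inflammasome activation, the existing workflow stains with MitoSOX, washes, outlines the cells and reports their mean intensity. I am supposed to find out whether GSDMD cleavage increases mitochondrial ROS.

Measuring individual cells sounds safe, but the software can only outline what remains. With cleavable GSDMD, the strongest responders may burst before imaging, leaving me to compare quiet survivors against nearly the whole uncleavable population. Imaging sooner might precede the ROS rise.

Glycine should keep those responders measurable, since it stops rupture without shutting the pores. Each line therefore gets resting and activated wells, with and without 5 mM glycine from an hour before activation until imaging ends.

My acceptance criterion is similar lactate dehydrogenase release in both protected lines, sampled before staining and calculated as 100 × (sample − resting)/(fully lysed − resting). I cannot assume protection, given how little this has been tested. If release differs, I will use a milder or shorter stimulus.

I will compare cell counts, exclude nuclear fluorescence and normalize background-corrected intensity to the corresponding resting wells. Across independent experiments, a two-way ANOVA interaction will test whether glycine widens the gap. That would suggest lysis had concealed an effect of cleavage, although plasma membrane pores alone could explain it.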